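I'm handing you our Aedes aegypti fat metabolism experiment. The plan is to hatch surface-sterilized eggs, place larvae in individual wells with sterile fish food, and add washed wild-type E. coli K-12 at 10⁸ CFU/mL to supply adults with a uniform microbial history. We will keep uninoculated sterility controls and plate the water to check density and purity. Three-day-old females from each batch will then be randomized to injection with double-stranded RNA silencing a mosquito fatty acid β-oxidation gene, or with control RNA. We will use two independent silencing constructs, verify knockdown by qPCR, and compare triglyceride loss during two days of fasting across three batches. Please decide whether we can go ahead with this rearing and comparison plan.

Let's start with whether the larvae will grow, because sterile fish food alone supports them poorly. Aedes larvae are known to depend on microbes for vitamins such as riboflavin, and live wild-type K-12 is an adequate partner. At 10⁸ CFU/mL, a well holding a millilitre or two starts with at least a hundred million bacteria for one larva. They also multiply on the food and keep making vitamins, so I don't expect the supply to run out over a week of development. Your plating would reveal a collapse anyway.

Could the bacteria use up the oxygen instead? They may draw it down, but these larvae breathe air through a siphon, so that worry goes.

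Next I wonder whether the adults will be too lean to measure. A female typically carries tens of micrograms of triglyceride or more. If she uses two or three microlitres of oxygen an hour, and burning a microgram of fat takes about two, she could spend at most 50 to 70 micrograms in two days, and less with sugar and glycogen contributing. That is a substantial, measurable draw. Lean controls might approach the floor and shrink the difference, but females with impaired oxidation should still retain more. Rearing on one bacterium may shift those reserves, yet you randomize afterwards within each batch, so both arms inherit the same shift. The same goes for uneven bacterial carryover through metamorphosis.

Then there is the RNA. Wild-type E. coli has RNase III, which would matter if the bacteria were producing and delivering the double-stranded RNA. Yours is injected into the adult body cavity, away from any surviving gut bacteria. Silencing usually takes a few days to develop and can be incomplete, but you are already verifying it. Control RNA covers the cost of wounding, and agreement between two constructs would make an off-target explanation unlikely.

None of these gives me a credible way for the rearing to create a false difference or defeat the comparison. I'm fairly confident in the design, so let's go ahead as you have planned it.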